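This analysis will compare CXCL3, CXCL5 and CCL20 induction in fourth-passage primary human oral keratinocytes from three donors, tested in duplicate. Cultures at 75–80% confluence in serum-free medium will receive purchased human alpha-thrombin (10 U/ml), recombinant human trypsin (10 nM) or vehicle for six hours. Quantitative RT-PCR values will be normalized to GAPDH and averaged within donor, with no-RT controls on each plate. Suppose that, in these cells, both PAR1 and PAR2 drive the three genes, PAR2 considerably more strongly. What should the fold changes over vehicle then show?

Thrombin at 10 U/ml is roughly 100 nM, well above what PAR1 needs, which raises the question of whether the two proteases will still distinguish the receptors. Thrombin can cleave PAR2 at high concentrations, but does so inefficiently, whereas 10 nM trypsin activates PAR2 strongly and is a comparatively poor PAR1 agonist. To erase the expected difference, thrombin would have to activate PAR2 nearly as well as trypsin does, which is unlikely at this dose. Slight crossover would only narrow the gap. The medium also lacks the serum inhibitors that would blunt either enzyme, so thrombin will be read as mainly a PAR1 stimulus and trypsin as mainly a PAR2 stimulus.

We therefore expect CXCL3, CXCL5 and CCL20 all to rise above vehicle with both proteases, with clearly larger fold changes after trypsin. Six hours is a suitable interval for these transcripts to accumulate. The sizes of the increases may differ among genes and donors and cannot be predicted from the receptor ranking alone.

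Once the no-RT controls are confirmed negative, duplicate GAPDH-normalized Ct values will be averaged and compared with the same donor's vehicle to give ΔΔCt. We will report each donor's fold change and the geometric mean, treating the three donors as the replicates. For each gene, the predicted order is trypsin highest, thrombin intermediate and vehicle lowest, consistent with both receptors driving expression and PAR2 doing so more strongly.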